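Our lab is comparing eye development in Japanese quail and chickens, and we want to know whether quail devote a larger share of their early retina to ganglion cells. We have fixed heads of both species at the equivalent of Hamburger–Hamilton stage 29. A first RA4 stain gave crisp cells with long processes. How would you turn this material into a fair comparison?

Change the marker before you count. In chick, RA4 and neurofilament-M temporarily label precursors of all retinal neuron classes, and RA4 misses most ganglion cell bodies by this stage. Selecting cells by outline or depth cannot fix that, as other precursors also move vitreally.

1. Take 10 µm sections from equivalent central positions, which in chick means 50–600 µm from the optic nerve head.
2. Apply mouse anti-Islet1 (initially 1:50), rabbit anti-Prox1 (1:5,000) and DAPI.
3. In thin confocal planes spanning the retinal thickness, score nuclei that have Islet1 but lack Prox1, which removes horizontal cells.
4. Reject cells expressing choline acetyltransferase, or corroborate with Brn3a. Stage 29 falls on chick day 6, when cholinergic amacrine cells can meet the same scoring rule.
5. Divide by total DAPI nuclei for each embryo.

This rule rests mostly on qualitative co-staining in chick, so revalidate it in quail. In both species, check that Islet1 largely coincides with Hu C/D and does not overlap with AP2α, and present the proportions as estimates.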